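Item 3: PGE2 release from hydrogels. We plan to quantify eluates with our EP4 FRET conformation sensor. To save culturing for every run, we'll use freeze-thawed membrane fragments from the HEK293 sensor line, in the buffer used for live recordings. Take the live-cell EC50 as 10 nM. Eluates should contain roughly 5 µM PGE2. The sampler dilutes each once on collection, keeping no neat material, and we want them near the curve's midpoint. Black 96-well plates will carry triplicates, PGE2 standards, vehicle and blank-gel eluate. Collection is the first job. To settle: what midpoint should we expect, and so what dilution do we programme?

Dividing 5 µM by 10 nM gives a 500-fold dilution, but consider what that calculation carries over. The plate reports a FRET change as the receptor changes conformation. Converting that into PGE2 concentration requires a response curve, and your 10 nM describes the curve in living cells. You would be assuming that freeze-thawed fragments share it.

Keeping the buffer the same preserves the conditions outside the receptor, but breaking the cells removes the membrane potential, ion gradients and cytosolic nucleotides, and exposes the receptor's inner face to extracellular solution. Without GTP, any coupled G protein can stabilize a high-affinity state and lower the midpoint. Many conformation sensors couple poorly, though, and altered sodium exposure or freezing damage could reduce apparent affinity. If the wells contain enough receptor to deplete free PGE2, the apparent midpoint will also rise. These effects don't support a reliable replacement number, or even a certain direction.

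Your standards, read on the same fragments, will reveal the actual curve, while vehicle and blank-gel eluate cover solvent and gel background. But all that information arrives after collection. If the midpoint were 100 nM, for example, samples already diluted to 10 nM would sit near the bottom of the curve, where triplicates would do little to rescue a small signal. Weaker eluates late in release would fare worse, and you would have no neat material to return to.

The two possible errors therefore have very different costs. A sample that is too concentrated needs one more pipetting step, whereas one that is too dilute may mean repeating the release experiment. The sampler's single dilution need not be your final one.

Record the fragment midpoint as unknown and programme a tenfold dilution, retaining samples at about 500 nM. Then run your standards on the fragments before plating any eluate, and set the remaining dilution from that EC50, counting the volume of membrane suspension. A midpoint of 10 nM would call for a further 50-fold, and one of 100 nM for fivefold.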